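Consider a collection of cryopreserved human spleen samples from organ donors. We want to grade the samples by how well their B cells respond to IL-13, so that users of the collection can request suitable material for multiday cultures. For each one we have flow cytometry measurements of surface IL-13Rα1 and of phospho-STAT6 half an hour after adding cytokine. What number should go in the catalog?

Start with the receptors that generate the signal. Let F be the amount of full-length IL-13Rα1 and T the amount of its truncated isoform, IL-13Rα1-LOR1a, which varies among donors. Surface staining sees both and reports roughly F + T.

Both also support STAT6 phosphorylation. As a qualitative sketch, the early signal follows F + aT, where a is below one but substantial. Later gene induction behaves differently: it rises with F, while T contributes little and antagonizes F. Different mixtures can thus give the same early signal and very different outcomes. Greater precision cannot recover the mixture from the sum, so the catalog needs a measured downstream output, such as CD23.

Next consider what determines CD23 after a day. The treated value reflects the starting level, the change caused by culture, and the cytokine's effect. Starting levels vary, and CD23 falls quickly in culture. Subtracting the starting value would leave that fall in the answer. An untreated culture of equal age shares both unwanted terms, giving:

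Grade = treated % CD23-positive − time-matched untreated % CD23-positive.

To obtain it, thaw the splenocytes, enrich B cells by negative selection, and set up paired wells with and without IL-13, initially at 20 ng/mL. Stain for viability, CD19 and CD23 at about 24 hours, and take both percentages from live B cells. Because percentages saturate, first try a dose range at 24 and 48 hours on a few samples. Near saturation, lower the dose or grade on background-subtracted median fluorescence.

The same reasoning gives pSTAT6 a secondary role. Measure it in a separate aliquot at 30 minutes and plot it against the grade. Samples rich in T should tend toward good phosphorylation with a low grade, while samples low on both may be unhealthy. Verify the extreme grades with another thaw. For mismatches, estimate T/F by isoform-specific RT-qPCR on RNA collected alongside the CD23 stain, since the ratio does not stay fixed in culture.

The donor evidence behind this argument is sparse, and its extension to spleen is an assumption that these checks will test.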